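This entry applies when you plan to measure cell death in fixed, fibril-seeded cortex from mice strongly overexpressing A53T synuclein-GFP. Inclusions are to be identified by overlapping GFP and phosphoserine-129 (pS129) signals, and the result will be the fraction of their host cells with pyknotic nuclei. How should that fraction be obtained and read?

A quick double-positive count may understate death, since a few inclusions can lack pS129, often in pyknotic cells. Pooling also hides neuronal loss: inclusion-bearing neurons last about a week, while astrocytes hold most late inclusions.

Call inclusions from GFP with pS129 hidden, using thresholds from unseeded transgenic controls. Compare each mouse's pyknotic fraction with and without requiring pS129. If the negatives raise it, bind an amyloid dye and are not engulfed, try defining inclusions by GFP morphology. Report both estimates by cell type and time since injection.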